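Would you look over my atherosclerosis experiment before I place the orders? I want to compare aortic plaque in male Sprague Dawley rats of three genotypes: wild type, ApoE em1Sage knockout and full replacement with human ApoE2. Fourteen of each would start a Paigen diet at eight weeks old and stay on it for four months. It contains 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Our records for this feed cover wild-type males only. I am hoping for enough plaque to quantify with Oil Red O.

Two of your three groups lack properly working ApoE, the protein that clears blood lipids, and your records cover only the third. On this recipe, young male Sprague Dawley em1Sage knockouts die suddenly within about two weeks, and ApoE2 males die within three. Wild-type males survive the full four months, so their history offers no assurance for the others. Results do vary by laboratory, and you should find out what happens in yours before committing those twenty-eight rats.

First decide whether mild disease would answer your question. If so, use normal diet, with 10% of calories from fat and no cholesterol or cholic acid, and skip the pilot. At six months old, both mutant groups will have high blood lipids and mild aortic root lesions, but no obvious plaque along the aorta. Whatever you feed, expect scarred liver nodules in about half the ApoE2 rats.

If you need more plaque than that, work through these steps.

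1. Choose a recipe and ask whether anyone in your lab holds survival records matching it, along with your lines, sex, age and study length. Proceed with monitoring if survival was good, and switch diets if there were diet-related deaths.

2. Where records are missing, as for your current recipe, feed three or four knockouts and three or four ApoE2 males for at least four weeks. Keep matched rats on normal diet beside them.

3. Look at breathing and activity twice every day, with approved humane endpoints in place. Do not rely on seeing a decline first.

4. If a rat dies or becomes distressed, remove the diet, euthanize any that meet endpoints and have casualties necropsied promptly. Then move to normal feed, or try a 15% fat Paigen diet or a Western diet without cholic acid. Both are unproven and need the same check.

5. If all remain well, begin the full comparison with normal-diet controls for all three genotypes, and keep monitoring for rarer or later deaths.

Since you want plaque you can stain along the aorta, order only enough rats and feed for the pilot now.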